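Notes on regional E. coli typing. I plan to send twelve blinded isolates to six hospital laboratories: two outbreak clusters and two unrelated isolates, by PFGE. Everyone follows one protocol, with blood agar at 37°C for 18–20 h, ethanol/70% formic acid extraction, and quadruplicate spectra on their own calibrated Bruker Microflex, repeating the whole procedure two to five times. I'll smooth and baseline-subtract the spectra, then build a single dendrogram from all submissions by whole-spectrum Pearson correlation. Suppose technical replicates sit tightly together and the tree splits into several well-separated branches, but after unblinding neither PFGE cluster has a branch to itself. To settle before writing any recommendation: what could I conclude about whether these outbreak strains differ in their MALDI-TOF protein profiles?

I could conclude only that this pooled analysis failed to recover the PFGE clusters. Whether the strains differ in their protein profiles would remain open.

Strains of E. coli share most of their MALDI-TOF peaks and may differ at only a handful. Whole-spectrum Pearson correlation is dominated by the intensities of large shared peaks, which vary with detector condition, laser settings, agar and operator. A common protocol, mass calibration and baseline subtraction leave much of that variation intact, and it can easily exceed the strain differences. Tight technical replicates show only repeatability within a run. The well-separated branches could therefore be laboratories or run days.

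Before recommending anything, I should label the tree by site and run. Every laboratory measured the same twelve isolates, so branches sorting by site would identify a technical effect directly. I should then compare isolates within each laboratory, align the spectra, and look for individual peaks whose presence or mass distinguishes the clusters. Any candidates must hold across independent cultures and in laboratories left out of their selection.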